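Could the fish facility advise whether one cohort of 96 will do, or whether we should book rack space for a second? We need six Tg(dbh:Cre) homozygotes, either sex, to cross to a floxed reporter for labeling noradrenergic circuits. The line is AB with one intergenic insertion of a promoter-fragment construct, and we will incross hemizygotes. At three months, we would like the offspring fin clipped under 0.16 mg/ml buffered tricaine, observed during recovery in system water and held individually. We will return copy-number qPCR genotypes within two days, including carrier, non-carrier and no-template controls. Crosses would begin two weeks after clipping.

A single insertion in a hemizygous incross gives one quarter homozygotes, so 96 fish should yield about 24, with a standard deviation a little over four. Even if only 60 reached clipping age, you would expect 15, and the chance of fewer than six would be roughly one in a thousand. Either sex will do, so a skewed sex ratio costs nothing.

Say the qPCR reports the expected two dozen. Could they be something else? Hemizygotes can be miscalled, since the distinction is only about one cycle. But with one locus, carriers should fall into two dosage groups, even if the insertion is a tandem array, and the carrier control anchors the lower group. The non-carrier and no-template controls cover background amplification. Needing only six also leaves you free to take the clearest calls.

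What if hardly any homozygotes turn up? Chance is a poor explanation, so I would wonder about selective death. Disrupted noradrenaline synthesis could plausibly affect survival or recovery from anesthesia. However, this is a promoter fragment driving Cre from an intergenic site, so the endogenous dbh gene remains intact, and the construct supplies no extra copy of the enzyme. There is no particular reason to expect these fish to tolerate tricaine badly, and 0.16 mg/ml, buffered and followed by observed recovery, is routine.

A doubled Cre dose or an effect on a nearby regulatory element remains a small risk. Nothing described points to either, though, and losing half the homozygotes would still leave about twelve. If homozygosity were lethal, a second cohort from the same cross would fail in the same way.

Could the right fish be identified but unusable? Individual housing keeps each genotype attached to its animal, the two-day turnaround keeps isolation short, and two weeks allows substantial fin regrowth. AB fish are ordinarily breeding by then, and surplus homozygotes can replace reluctant spawners.

One cohort of 96 will do, and there is no need to reserve rack space for a second.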